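Read the assay hastily, and you'll say that the oxygenase makes whatever you isolated from the tube. But when its real product is a peroxide ring, the ferrous iron routinely added can leave you holding a rearranged isomer, probably because unbound iron attacks the ring. The mass is right and the assignment is wrong.

Radiochemists have a related difficulty. They heat a protected amino acid ester with fluorine-18, and the radioactivity goes in, but base meanwhile scrambles the molecule's handedness. Each procedure changes more than it was meant to, and the customary sign of success can't tell. Let's try that on a protein.

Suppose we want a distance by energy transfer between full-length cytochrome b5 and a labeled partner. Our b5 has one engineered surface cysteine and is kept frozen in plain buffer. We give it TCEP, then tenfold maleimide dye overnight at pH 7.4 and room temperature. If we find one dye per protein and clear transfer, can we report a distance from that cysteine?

Counting dyes is like checking the mass or the radioactivity: several products pass. Our extra chemistry is the slow reaction of maleimide with amines, so that one dye could be an average over many lysines. Those molecules can still bind the partner, and we'd publish a blend of distances as a single one.

Surely the cysteine reacts first? Only if it's free. In b5 it can be locked in a disulfide dimer that TCEP leaves intact. The evidence is limited and the reason unknown, so run a nonreducing gel. Start with 10 mM DTT for half an hour, and proceed when the double-mass band is gone. Desalt well, give fivefold dye immediately for two hours, and locate it by tandem mass spectrometry of tryptic peptides before calculating any distance.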